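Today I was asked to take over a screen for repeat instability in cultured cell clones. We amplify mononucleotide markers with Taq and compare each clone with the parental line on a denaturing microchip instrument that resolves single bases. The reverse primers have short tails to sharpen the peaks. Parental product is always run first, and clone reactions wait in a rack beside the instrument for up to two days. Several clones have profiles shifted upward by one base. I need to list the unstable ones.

What catches my eye is that the parent runs fresh while the clones sit warm with live enzyme. Taq can follow its ordinary A-addition with a second untemplated base, eventually moving a whole profile up by one. Tails designed to promote adenylation can encourage this. Simply scoring differences from the parent might therefore measure time in the rack.

I will reamplify the shifted clones with the parent, run a reference at once, and bring everything else to about 3 mM EDTA immediately, checking that this covers our magnesium. Prompt freezing at −20°C or three volumes of formamide are alternatives. Moving the rack to 4°C would not stop the addition, and heating cannot reverse it.

I have no direct evidence for this assay, so I will also age parental product for two days with and without EDTA. Taking the fresh main peak as N, I will track the height fraction H(N+1)/[H(N) + H(N+1)]. Stutter already contributes at N+1, so the increase is what counts. If only untreated product drifts, I will try untailed primers and less Taq. Only shifts reproduced in stabilized product go on my list.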